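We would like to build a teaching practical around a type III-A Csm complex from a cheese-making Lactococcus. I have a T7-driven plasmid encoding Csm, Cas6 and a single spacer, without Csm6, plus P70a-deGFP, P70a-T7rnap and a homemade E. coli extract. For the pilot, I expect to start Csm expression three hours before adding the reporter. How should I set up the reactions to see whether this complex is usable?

A bright targeting well on that schedule could lead you to reject a perfectly good complex. Pre-expression can remove repression by Ligilactobacillus salivarius Csm, for unknown reasons. With only one working guide and one extract behind that finding, it is a possibility to check in your Lactococcus system.

1. Choose several guides, including early transcript sites where the flank cannot pair with the crRNA tag. Add nontargeting and template-strand guides.
2. Combine 1 nM Csm plasmid, 0.5 nM P70a-deGFP, 0.2 nM P70a-T7rnap and 0.5 mM IPTG, all at the outset.
3. Divide each 12 µL reaction between two 5 µL wells and read for 16 hours at 29°C.
4. Subtract a mix-only blank from the endpoints and normalize to the nontargeting guide.
5. Before accepting a negative, compare immediate and delayed reporter addition for your best and nontargeting guides, in triplicate from one extract batch. Check raw brightness too.

If both schedules fail, try further guides and a direct cleavage assay. If either works, adopt it, and run Csm-free and catalytically dead controls before telling students that cleavage is responsible.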